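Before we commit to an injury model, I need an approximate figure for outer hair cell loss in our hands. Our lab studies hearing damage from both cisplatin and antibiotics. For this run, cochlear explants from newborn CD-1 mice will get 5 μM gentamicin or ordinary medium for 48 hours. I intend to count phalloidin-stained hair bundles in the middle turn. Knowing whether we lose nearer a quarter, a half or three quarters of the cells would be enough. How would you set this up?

Your drug is gentamicin, at 5 μM for 48 hours, and that makes bundle counting a reasonable approximation in these explants.

Cisplatin is the one that calls for more care. At the same dose and duration in newborn CD-1 cochlear cultures, it leaves somewhat fewer than one outer hair cell in ten with a bundle and no detectable body. Those remnants get scored as intact, which matters for a narrow difference or a claim of total protection. Gentamicin kills many cells but leaves only a couple per hundred in that state, far too few to confuse a quarter with a half.

Here is the plan:

1. Fix and permeabilize both groups, and stain with TRITC phalloidin at 1:1000.
2. Count outer hair cell bundles along the same length of the middle turn in each explant.
3. Average the counts within each group, treating each explant as one observation.
4. Calculate percent loss as 100 × (1 − treated mean / untreated mean).

Go ahead with phalloidin alone and use that figure to choose your model.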